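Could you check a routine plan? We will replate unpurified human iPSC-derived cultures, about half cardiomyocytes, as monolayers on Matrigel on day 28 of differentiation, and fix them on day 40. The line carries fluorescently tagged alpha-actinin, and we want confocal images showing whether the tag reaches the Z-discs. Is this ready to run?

Your cells will spend four weeks waiting before transfer, and living cultures can carry the effects of a wait into later measurements. Yeast kept longer in slow continuous culture, for instance, can survive a subsequent sugar shortage less well, for unknown reasons. In cultures like yours, dissociation after about day 20 tends to produce poorly connected clusters, which is why conduction studies call for replating on days 12-18 and at least ten days of recovery.

Your sheets may well be patchy. To mislead you, though, that would have to affect the readout. You are locating a protein within cells, and sarcomeres can assemble normally even where a sheet conducts badly. Go ahead with day 28.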